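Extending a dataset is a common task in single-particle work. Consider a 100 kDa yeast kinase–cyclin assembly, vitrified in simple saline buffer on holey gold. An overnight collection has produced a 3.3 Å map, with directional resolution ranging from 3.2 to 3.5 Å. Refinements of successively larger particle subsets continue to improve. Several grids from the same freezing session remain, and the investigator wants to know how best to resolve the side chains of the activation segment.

The next step depends on whether the reconstruction lacks views or simply lacks signal. Complexes of this size sometimes settle in nearly one orientation in the ice. Resolution is then much worse along the dominant viewing direction, and the sample should be changed, for example with a lysine-rich peptide, before more microscope time is spent.

Here the best and worst directions differ by only 0.3 Å. The views are adequate, and the continuing gains with particle number favour the ordinary course of collecting more data.

The investigator should load the remaining grids, choose thin ice and record untilted movies with the same optical settings. Live refinement will confirm that each grid behaves like the first. The sessions are then merged as separate optics groups, classified to remove damaged particles, and refined with per-particle defocus and motion correction. Returns diminish as resolution improves, so it is sensible to plan for several times the original number of movies. If the activation segment stays weak while its surroundings sharpen, local mobility is the likely explanation.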